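Keep hits that inhibit a dual-tagged target but spare the tags alone

In an HTRF proximity screen for disruptors of the Cdc42–IQGAP1 interaction, some hits lower the signal from Cdc42 carrying both GST and His tags, with no partner present, while leaving a His-GST control unchanged. The usual reading is that activity without the partner proves assay interference. Rejecting on that basis loses compounds that reduce co-immunoprecipitation of the native complex, including at least one that blocks EGF-induced Cdc42 activation in cells.

The likely explanation is that these compounds bind the Cdc42 portion of the fusion. Sparing His-GST argues against general tag, antibody or optical interference. At least some also shift the thermophoresis of GST-free Cdc42, unlike leads that are flat in both controls. Specific binding is unproven, however, because aggregation or unfolding of Cdc42 could give the same biochemical pattern, especially with poorly soluble compounds.

By default, keep hits that lower the dual-tagged signal until you have tag-only data. A workable recipe is to run dose responses against the dual-tagged target and His-GST, each at 100 nM, with the same antibodies and buffer. Reject compounds that lower His-GST at similar doses. Keep those that spare it, including those flat in both controls, since some disruptors of the complex affect neither.

For hits that lower only the dual-tagged control, we suggest measuring binding to GST-free target alongside an unrelated protein with the same tag and label. One option is microscale thermophoresis, mixing 100 nM labelled protein 1:1 with compound to give 244 nM to 500 µM compound, stopping at its solubility limit. Advance the hit if only the target responds with dose, and deprioritise it if both proteins respond alike. Binding can need roughly ten times the dose active in HTRF, so if solubility cuts a flat curve short, let co-immunoprecipitation decide.

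The counter-screen pattern does not guarantee target inhibition in cells, as at least one compound that shows it leaves Cdc42 activation largely intact. A workable follow-up is native co-immunoprecipitation normalised to bait, adding compound to lysate at 50 µM and retesting at 0.2 to 50 µM. Then measure active Cdc42 in serum-starved cells given 50 µM compound for 2 h, followed by 100 ng/mL EGF for 10 min.

The link to binding applies to Cdc42 leads that already pass co-immunoprecipitation. Its reliability for unselected hits, or other targets, tags and readouts, is unproven, so treat the pattern there only as a reason to test binding. Reject hits on the tag-only control, and send those that inhibit only the dual-tagged control to a binding assay.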